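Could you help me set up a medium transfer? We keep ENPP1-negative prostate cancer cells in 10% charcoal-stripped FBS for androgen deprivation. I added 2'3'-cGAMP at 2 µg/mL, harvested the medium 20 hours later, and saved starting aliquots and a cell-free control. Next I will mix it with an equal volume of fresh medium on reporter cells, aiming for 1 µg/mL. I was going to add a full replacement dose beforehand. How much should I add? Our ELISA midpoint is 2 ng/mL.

You probably need to add little or none. Unlike regular FBS, charcoal-stripped FBS can lack the activity that hydrolyzes cGAMP, even though the treatment is intended to remove small molecules. Your cells contribute no ENPP1 either, so expect nearly 2 µg/mL in the harvest. Mixing will bring that to about your target, whereas a full replacement dose would roughly double it.

Confirm this before the transfer, since the evidence comes from just one commercial serum. Assay the starting, harvested and cell-free samples at 1:1,000, which is 2,000 ng/mL divided by your midpoint. Divide each final concentration by its starting value. If the cell-free ratio is well below one, question the serum lot. If only the culture's ratio is low, check for leftover regular serum and test an ENPP1 inhibitor.

Then top up only the measured shortfall. The micrograms needed equal (2 − measured µg/mL) × harvest volume in mL. Wash the reporters and use the same stripped serum in their fresh medium, because regular FBS would restart degradation. Check whether the reporters express ENPP1 themselves.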